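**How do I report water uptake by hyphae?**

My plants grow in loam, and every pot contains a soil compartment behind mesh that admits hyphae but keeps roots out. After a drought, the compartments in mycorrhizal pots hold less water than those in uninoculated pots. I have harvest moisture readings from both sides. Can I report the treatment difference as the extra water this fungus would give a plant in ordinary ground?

**Best answer**

That figure could credit the fungus with water that would have reached roots anyway. Drying loam can lose contact with mesh, and hyphae may merely reconnect it.

Dry fungus-free cores with and without mesh, logging tensiometers above and below the midplane. Using your retention curve, convert each pot's outside moisture to an upper reading, then convert the corresponding lower readings to predicted compartment moistures. Controls should match the mesh prediction. Only colonized compartments drier than the no-mesh prediction suggest more than reconnection. Evidence covers few soils, so let your cores decide whether correction is needed.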